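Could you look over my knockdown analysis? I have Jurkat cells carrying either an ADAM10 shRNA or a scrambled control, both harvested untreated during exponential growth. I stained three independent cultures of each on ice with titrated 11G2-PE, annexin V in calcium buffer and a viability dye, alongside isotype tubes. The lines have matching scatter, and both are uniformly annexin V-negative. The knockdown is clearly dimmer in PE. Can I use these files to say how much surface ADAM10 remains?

Yes, the ordinary fluorescence comparison will do. Clone 11G2 becomes misleading when populations differ in phosphatidylserine exposure, as live and apoptotic cells do, probably because that lipid draws its epitope too near the membrane for binding. Neither of your lines binds annexin V, so that concern does not apply, and you can read weaker staining as less surface ADAM10.

1. Apply the same singlet and dye-excluding gates to every file, and confirm that PE is on scale and properly compensated.
2. Take the median PE fluorescence of each sample and subtract the median of its own isotype tube.
3. Divide each corrected knockdown value by the corrected scrambled value from the same run. Multiply by 100 to obtain the percentage remaining.
4. Report all three percentages with their mean and spread, and show a representative histogram overlay.

If the knockdown histogram has two peaks, also give the fraction of cells in each, because a median would hide cells that escaped silencing. Your existing files contain everything you need.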